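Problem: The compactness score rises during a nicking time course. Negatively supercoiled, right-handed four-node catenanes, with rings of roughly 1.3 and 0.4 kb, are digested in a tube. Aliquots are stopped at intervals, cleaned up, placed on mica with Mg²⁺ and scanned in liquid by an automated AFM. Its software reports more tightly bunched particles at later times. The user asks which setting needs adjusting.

Small supercoiled DNA sheds most of its plectonemic crossings when it binds Mg²⁺-treated mica. Early aliquots can therefore look open. Right-handed linking favors a positive loop that bunches the crossings, and nicking removes the negative supercoiling that opposed it, so a rising score can mean successful digestion.

Before changing settings, follow nicking on a gel and scan unlinked supercoiled and nicked plasmids in that buffer. If few plectonemes survive, expect clustering to increase with time. Keep untraceable particles in the count. Evidence is limited to this geometry, so recheck the direction for other constructs or surfaces.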